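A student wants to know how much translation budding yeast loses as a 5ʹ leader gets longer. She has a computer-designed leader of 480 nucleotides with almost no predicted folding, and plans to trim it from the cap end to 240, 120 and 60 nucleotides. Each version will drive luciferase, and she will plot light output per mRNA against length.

Consider what generates that plot. Selection against pairing skews base composition, which can favor short cytosine-rich motifs that repress initiation. In a leader of length L, a motif's expected count is

n ≈ L × p,

where p is the product of its base frequencies. Three positions with frequencies of 0.2, 0.4 and 0.4 give about two copies at 60 nucleotides and fifteen at 480.

Suppose, for illustration, that each copy multiplies translation by a factor r below one. If f(L) is the output without motifs, then

log(output) ≈ log f(L) + L × p × log r.

Both terms depend on length, so the plot cannot separate them. Trimming also changes the cap end, which may alter recruitment.

The design must therefore make n zero and keep the ends constant. Fix the first 45 or so nucleotides and the start codon context, and add length between them. While selecting against pairing, exclude repressive motifs and upstream start codons everywhere, including junctions.

Expect roughly a twofold loss from 50 to 500 nucleotides, although this benchmark rests on one reporter. If the decline is much steeper, redesign suspect segments at constant length and measure again.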